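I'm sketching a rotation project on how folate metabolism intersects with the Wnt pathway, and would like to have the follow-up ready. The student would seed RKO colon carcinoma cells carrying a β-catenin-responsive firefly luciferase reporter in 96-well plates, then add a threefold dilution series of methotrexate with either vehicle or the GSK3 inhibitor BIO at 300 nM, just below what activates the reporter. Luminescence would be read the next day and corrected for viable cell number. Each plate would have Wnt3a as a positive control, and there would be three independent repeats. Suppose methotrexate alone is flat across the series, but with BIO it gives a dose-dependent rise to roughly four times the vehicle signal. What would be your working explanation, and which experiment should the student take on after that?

My first thought is that methotrexate, by inhibiting DHFR and depleting reduced folates, sensitises the cells to partial GSK3 inhibition. It cannot start β-catenin signalling alone, but it amplifies a signal poised at threshold.

Could BIO be contributing through another target? Indirubins also inhibit cyclin-dependent kinases, for example, but BIO is considerably more potent against GSK3. You are using a low dose, just beneath where it activates the very reporter that GSK3 restrains. Another target would have to be engaged at that dose and also feed into this readout, which is a much less economical explanation. A column of subthreshold CHIR99021 on the next plates would confirm the point cheaply.

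So I would keep folate-dependent sensitisation as the working model and have the student try rescue next. Repeat the series with and without leucovorin, which bypasses DHFR, and include hypoxanthine and thymidine, separately and together. Leucovorin should abolish the rise. If hypoxanthine or thymidine does too, pursue nucleotide supply; if only leucovorin works, turn to other one-carbon functions, such as methylation.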